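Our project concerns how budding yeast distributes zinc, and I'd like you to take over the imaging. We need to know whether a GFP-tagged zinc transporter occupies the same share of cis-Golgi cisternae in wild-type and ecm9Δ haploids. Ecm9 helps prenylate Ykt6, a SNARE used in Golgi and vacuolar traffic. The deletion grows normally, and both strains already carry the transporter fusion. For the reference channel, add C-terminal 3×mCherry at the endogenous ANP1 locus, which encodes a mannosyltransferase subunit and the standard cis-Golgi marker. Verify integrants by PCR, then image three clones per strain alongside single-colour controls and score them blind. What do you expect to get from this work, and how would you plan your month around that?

The requested measurement is the fraction of Anp1-positive cisternae that also carry the transporter. It compares the strains fairly only if Anp1 marks the same compartment equally well in both. Anp1 earned its standing as a marker in cells with intact Golgi traffic.

Bleed-through and scorer bias are covered by the single-colour controls and blinding, and three clones will expose an odd transformant. A general sickness artefact is unlikely because the deletion grows normally. None of these checks, however, addresses how the marker stays in place.

From general yeast cell biology, cisternae mature, and membrane enzymes such as Anp1 remain early only by being repeatedly returned in vesicles. Ykt6 participates in that fusion traffic. Impaired prenylation could therefore let Anp1 drift into later cisternae and the vacuole, where mCherry tends to remain fluorescent. Normal growth does not exclude this, since yeast tolerates considerable loss of mannosylation. A bulky tag could also weaken an already strained enzyme complex, making mutant integrants sick or scarce. PCR would confirm the insertion while revealing nothing about function.

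The likely outcome is thus good puncta in wild type, but fewer or dimmer puncta in ecm9Δ, probably with vacuolar red signal. This is a prediction, somewhat more likely than not, and it would change the denominator even if the transporter never moved. Blind scoring would reproduce that bias in every clone.

The month should therefore not depend on Anp1. In week one, build the requested strains and, in parallel, a set with tagged Grh1, a peripheral early-Golgi protein recruited from the cytosol. It should depend less on vesicle recycling, although it also lies near ER exit sites. In week two, after PCR, compare the red channels alone between genotypes for puncta number, brightness and vacuolar signal. Weeks three and four then go to blinded imaging and scoring with the reference that holds up.

Expect the usable comparison to come from Grh1, with Anp1 displacement as a possible separate finding. If both markers change, the share of cisternae should be reported as unresolved.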